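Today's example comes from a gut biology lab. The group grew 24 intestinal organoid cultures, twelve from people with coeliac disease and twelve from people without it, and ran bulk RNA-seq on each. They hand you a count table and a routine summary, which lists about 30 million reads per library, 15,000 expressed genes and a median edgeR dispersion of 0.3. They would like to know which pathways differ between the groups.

Ordinarily, with twelve per group, you would run gene-set enrichment analysis, or GSEA, and shuffle the sample labels. Is there any reason to hesitate?

There would be if the replicates were nearly identical, as flasks of one cell line can be. At dispersions around 0.01 or lower, the signal-to-noise score keeps climbing with read count. A few abundant, changed genes can then carry an entire set, and because shuffling wipes out their extreme scores, that set looks falsely enriched.

But look at the summary. Our median is 0.3. Read count stops mattering once it is well above one over the dispersion, which here is about three reads. A gene with ten thousand reads has essentially no advantage over one with a hundred.

So we proceed in the standard way. Normalize by median of ratios, and score each gene as the difference in group means divided by the sum of the standard deviations. Run 1,000 phenotype permutations and report the sets with their false discovery rates. This also preserves the correlations between genes, which gene-set permutation would ignore.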